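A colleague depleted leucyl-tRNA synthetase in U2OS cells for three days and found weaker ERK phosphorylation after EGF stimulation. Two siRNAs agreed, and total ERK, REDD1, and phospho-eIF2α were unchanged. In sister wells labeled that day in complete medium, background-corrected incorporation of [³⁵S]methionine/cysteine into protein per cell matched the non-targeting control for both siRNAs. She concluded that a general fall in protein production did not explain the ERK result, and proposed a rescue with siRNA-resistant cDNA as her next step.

Her conclusion is sound, and the rescue is the right next experiment.

A claim like this deserves scrutiny when it rests on REDD1 and phospho-eIF2α alone. Neither reports a rate, and both can appear normal after several days of synthetase depletion even when most protein synthesis has been lost. When such a loss exists, one has to ask whether equally strong and equally long treatment with translation inhibitors produces the same phenotype.

Here, the sister wells answer the question. Incorporation was measured for each siRNA, in complete medium, on the day of the phenotype, and it had not fallen. That is plausible, since deep depletion of a synthetase sometimes leaves translation intact. With no deficit to match, a three-day cycloheximide titration would model a condition that her cells are not in.

She should show the incorporation data beside phosphorylated ERK, total ERK, and their ratio, then proceed with the rescue. Whether the enzyme acts on the pathway itself or affects the supply of a particular regulator remains open.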